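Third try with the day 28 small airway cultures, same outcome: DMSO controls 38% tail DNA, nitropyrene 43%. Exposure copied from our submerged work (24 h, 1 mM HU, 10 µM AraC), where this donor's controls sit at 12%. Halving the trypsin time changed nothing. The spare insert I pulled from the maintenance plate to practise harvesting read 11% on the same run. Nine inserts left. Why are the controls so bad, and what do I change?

The likeliest cause is too much HU/AraC. It holds background repair gaps open, and differentiated airway cultures can tolerate less than submerged cells. Try 0.25 mM HU and 2.5 µM AraC, though the right level may vary by donor and tissue. Your 11% spare largely clears the harvest, but it also skipped DMSO and dosing.

Use three inserts, all with DMSO for 24 h: no inhibitors, quarter strength throughout, and full strength for only the last 2 h. Dose basolaterally, since flooding the surface could also contribute.

If quarter strength gives about 20% or less, use it on the remaining six, three vehicle and three nitropyrene. The pulse is your fallback. If DMSO alone is high, use a fresh bottle at 0.1% or less. If both inhibitor inserts are high, dilute further or omit inhibitors, accepting lower sensitivity to adducts.

Before committing those six, check in submerged cells that your chosen condition still reveals nitropyrene damage, though the inserts may need a higher nitropyrene dose.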